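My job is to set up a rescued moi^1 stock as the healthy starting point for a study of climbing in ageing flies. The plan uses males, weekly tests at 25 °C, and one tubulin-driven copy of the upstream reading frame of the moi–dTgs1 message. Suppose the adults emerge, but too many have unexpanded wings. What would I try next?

I'd be tempted to add another copy, but that assumes everything wrong with the mutant comes from one missing function. When functions depend on the same molecule, altering it can weaken several at once. I remember this from DNMT1, the enzyme that maintains DNA methylation. A scarce, shortened version probably also fails at recruiting other silencing proteins, so its effects can't all be read as changes in methylation.

My molecule with two jobs is the message. I could keep raising Moi while the real shortage was dTgs1. Picking out good-looking males would merely hide the incomplete rescue.

It's known that moi^1 approximately halves dTgs1, though not why, and that Moi alone leaves about a fifth of adults with wing defects. So I'll switch to the tubulin-driven genomic fragment with both coding sequences intact. I'll run replicate dTgs1 blots on control, mutant and rescued larvae before the mutants die, dividing by the loading control and then by the control animals' ratio. I'll score wings on every emerging adult. Better wings won't prove normal climbing, so I'll test that against background-matched wild type before ageing any cohorts.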